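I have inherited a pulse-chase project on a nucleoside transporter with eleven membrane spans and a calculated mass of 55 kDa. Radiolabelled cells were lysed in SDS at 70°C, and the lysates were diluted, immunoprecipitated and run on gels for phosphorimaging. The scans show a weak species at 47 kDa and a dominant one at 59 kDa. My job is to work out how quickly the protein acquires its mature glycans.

Before fitting rates, I need to know whether the 59 kDa species ever existed in the cells. Detecting radioactivity does not change what hot SDS does to a multipass protein. Most of it can aggregate into a tidy band roughly 25% above the monomer, while the glycosylated monomer runs deceptively low because its helices bind SDS unusually.

I will split one labelled culture and process half as before. The rest I will freeze-thaw with protease inhibitors and spin at 100,000 g for 30 minutes at 4°C. Those membranes get 1% dodecyl maltoside in buffered saline with inhibitors overnight at 4°C. After another spin, I will immunoprecipitate the supernatant in the cold and elute overnight in reducing SDS buffer at room temperature.

If the hot lane gains upper signal and loses lower signal, I have probably been asked to time an artifact. Growth of that band in mild extract over 0 to 2.5 hours at 37°C would support this. If it is indifferent to handling, it may be a real modified form. Glycosidase digests, with mock controls, come afterwards.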